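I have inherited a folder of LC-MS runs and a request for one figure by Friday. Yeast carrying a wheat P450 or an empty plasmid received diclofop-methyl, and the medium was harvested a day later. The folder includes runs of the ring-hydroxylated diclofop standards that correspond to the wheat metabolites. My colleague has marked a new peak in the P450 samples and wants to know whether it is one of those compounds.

My first job is to decide which masses belong in the search. The ester can hydrolyze, so I will calculate from free diclofop, whose [M-H]- ion is 325.004. One added oxygen brings that to 340.999.

Could a whole day in culture have carried the product beyond that mass? I would worry about this if the enzyme were turning an aryl methyl into a primary alcohol, which can continue through the aldehyde until only the acid is detectable. Here, though, the metabolites are hydroxylated directly on a ring. They are phenols, so that sequence is closed to them. The methyl in the herbicide's name is just the ester group.

The ordinary search will therefore do. I will pull the 340.999 trace, look for the isotope pattern of two chlorines, and compare the marked peak's retention and fragments with the standards. The figure will overlay the P450 culture, the empty-plasmid control and the closest standard. If the peak matches and rises well above the control, I will assign it as hydroxylated diclofop.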